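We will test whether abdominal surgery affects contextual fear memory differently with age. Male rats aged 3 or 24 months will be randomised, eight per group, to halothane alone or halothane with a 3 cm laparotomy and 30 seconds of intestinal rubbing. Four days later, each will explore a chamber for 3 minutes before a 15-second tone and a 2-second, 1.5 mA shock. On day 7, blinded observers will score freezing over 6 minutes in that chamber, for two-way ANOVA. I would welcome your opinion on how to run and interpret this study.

Your observers will be scoring immobility, so a sore or sluggish rat could look as though it remembers, while a restless one could look forgetful. Without any memory, though, rats should mostly explore, much as they did before the shock. A stable age difference in activity is shared by the anaesthesia-only controls, so only an age-specific motor effect of surgery would mislead you. That is unlikely to be large a week after this procedure, and lingering malaise would tend to increase immobility, hiding a deficit rather than creating one. Scoring the three pre-shock minutes gives you a direct check.

A 1.5 mA shock could also push freezing towards a ceiling, but a single shock and a six-minute test should leave room to see a substantial impairment.

I would run it as planned, matching halothane duration across groups, and take the age-by-surgery interaction as your main test. If surgery lowers freezing more in old rats, with low pre-shock freezing throughout, read that as an age-dependent impairment of contextual fear memory. Because surgery precedes training, this could involve learning or consolidation. A subsequent tone test in a different chamber would show whether the deficit is specific to context.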